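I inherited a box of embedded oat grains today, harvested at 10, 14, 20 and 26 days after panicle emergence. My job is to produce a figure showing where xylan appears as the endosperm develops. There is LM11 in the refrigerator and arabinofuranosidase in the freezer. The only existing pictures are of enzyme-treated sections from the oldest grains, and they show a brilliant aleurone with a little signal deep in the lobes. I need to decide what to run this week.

LM11 shows only the xylan it can reach, and neighboring tissues hide theirs to different degrees. In differentiated oat, three or four layers below the aleurone stay dark after arabinofuranosidase but light up after alkali, probably through loss of acetyl groups. Copying the old procedure would put a false gap in my figure.

So my main panels must come from NaOH-treated sections. I'll begin with half an hour in 2 M urea and a thorough PBS rinse. Then I'll test conditions around 0.1 M NaOH for 30–60 minutes at room temperature, settling on the gentlest that levels off the signal and preserves the section. At every age, neighboring sections will get enzyme or plain buffer.

Once they are washed neutral, I'll block for 30 minutes in 1% BSA/PBS and give them LM11 for an hour on the bench, then overnight at 4 °C. Xylanase and competition with wheat arabinoxylan should each erase the unmasked signal. I'll hold exposure constant, inspect the subaleurone first, and describe location without claiming amounts.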